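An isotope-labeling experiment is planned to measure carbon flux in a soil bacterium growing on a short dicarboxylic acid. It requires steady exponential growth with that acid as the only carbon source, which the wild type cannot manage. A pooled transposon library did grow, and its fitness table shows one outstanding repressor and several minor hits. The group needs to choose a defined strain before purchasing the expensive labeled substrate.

The usual choice is a deletion of the highest scorer, which mistakes relative enrichment for useful growth.

Suppose mutant i doubles d_i times while the whole pool expands R-fold. Its share changes by 2^(d_i)/R. Taking log2 and subtracting the value for a typical mutant, which doubles d_0 times, gives:

fitness ≈ d_i − d_0

When the parent cannot grow, d_0 is near zero. Fitness then counts doublings without saying how long they took, so a very slow strain can score enormously.

Now suppose repressors A and B control successive pathway segments. In a simple model:

growth rate ∝ min(upstream capacity, downstream capacity)

Removing A raises growth only to the limit set by B. Removing B does little or nothing while A remains. Removing both lifts both limits, but no single-insertion mutant has that genotype. Neither a small score nor a failed single deletion can therefore exclude B. The procedure follows from this.

1. Seek conditions where B matters more by screening related acids, both well and poorly used, alongside the target and a standard control.
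2. Admit every regulator with fitness > 1 and t > 4 on the target.
3. Prefer those strongly enriched on related acids but not on the control.
4. Infer their targets from homologs and nearby operons. Positive scores beside negatively scoring catabolic genes suggest repression. Choose B to complement A.
5. Assign enzymes using substrates that the parent consumes, since a dominant mutant may mute scores on the target.
6. Build in-frame ΔA, ΔB, and ΔAΔB together, without waiting for results from the singles. Postpone unsupported hits.
7. Measure lag, rate, and final density in replicate against wild type on every acid, noting trade-offs.
8. Confirm depletion of each compound in the intended medium. Keep sole-carbon tests, because mixtures can cross-induce enzymes.

The model assumes a complete native pathway, and it is unconfirmed, with sparse experimental support. Let the growth curves decide which strain receives the label, and take a single if it equals the double.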